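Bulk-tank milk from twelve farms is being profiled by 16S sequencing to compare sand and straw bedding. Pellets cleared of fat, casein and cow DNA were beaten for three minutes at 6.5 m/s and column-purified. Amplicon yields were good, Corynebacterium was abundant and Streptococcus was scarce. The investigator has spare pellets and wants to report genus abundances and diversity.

**1. Do the good yields justify reporting these profiles?**

They do not. Even forceful beating can under-recover Streptococcus and Staphylococcus, inflate the share of Corynebacterium and depress Shannon diversity with little effect on yield. Some walls probably need enzymatic weakening before they break.

**2. How should the spare pellets be extracted?**

Suspend each in 450 µL PowerFood Solution MBL with 100 U mutanolysin and lysozyme (25 µg/mL final is a reasonable choice). Shake at 350 rpm for 30 minutes at 37 °C. Add 10 µL proteinase K at 12.5 mg/mL and shake for 30 minutes at 55 °C. Heat for 10 minutes at 70 °C, then beat and column-purify. Not every laboratory sees the same benefit, so check whether digestion shifts your profiles beyond replicate variation.

**3. Which beating setting should be used?**

The harshest need not be the most accurate. Digest a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium. Compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s, icing halfway, and adopt whichever comes nearest the known proportions.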